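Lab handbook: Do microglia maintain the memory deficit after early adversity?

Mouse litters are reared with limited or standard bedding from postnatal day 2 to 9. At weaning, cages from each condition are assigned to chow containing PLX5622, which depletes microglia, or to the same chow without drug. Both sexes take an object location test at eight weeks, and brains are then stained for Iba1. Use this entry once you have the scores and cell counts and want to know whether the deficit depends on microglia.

Analyze this as an ordinary two-by-two experiment, with plain chow as the control.

1. Review what the controls received. Extra groups are needed when the control treatment may itself be a challenge. In newborns given liposomes, for example, microglia engulf even the empty particles, and the pups also undergo anesthesia and injection. A deficit in those controls may require stress plus that treatment, so saline and uninjected groups are needed under both rearing conditions. Our mice simply eat their food. The plain chow groups already show the effect of rearing alone, and the four existing groups suffice.

2. Confirm depletion with the Iba1 counts in both rearing conditions. A deficit that persists tells you little if the cells also persisted.

3. Within each diet and sex, subtract the mean score of standard bedding mice from that of limited bedding mice. This gives the stress effect, which is negative when memory is impaired.

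4. Subtract the stress effect on plain chow from the stress effect on drug chow, and report this interaction contrast with its confidence interval. Account for litter and cage, since mice that share them are not independent. A significant deficit on one diet and a nonsignificant one on the other does not establish that the two differ.

5. Compare the diets among standard bedding mice. Depletion could impair memory by itself, closing the gap without helping the stressed animals.

6. State the conclusion. If the deficit appears on plain chow and clearly shrinks because stressed mice do better on the drug, report support for microglial involvement. Limit the claim to the period after weaning, since that is when the cells were removed, and note that the drug also affects some other macrophages.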